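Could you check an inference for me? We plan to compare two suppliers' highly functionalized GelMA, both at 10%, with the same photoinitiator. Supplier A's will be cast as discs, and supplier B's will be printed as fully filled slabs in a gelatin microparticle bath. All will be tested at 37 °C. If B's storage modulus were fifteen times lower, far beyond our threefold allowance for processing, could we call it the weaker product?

Your inference rests on an allowance that pictures one kind of sample as nearly another. When a rule is stretched across such a gap, it predicts more resemblance than exists, and the leftover difference gets blamed on something else.

Microscopists meet this in two-photon imaging. Many dyes fade with the cube of laser power or worse, but fixed DAPI, a DNA stain, excited near 590 nm fades no more steeply than the square. Nobody knows why, and the borrowed rule overstates the damage.

Your allowance imagines a slightly watery, slightly porous casting. It will overstate the print's stiffness and leave supplier B with the blame.

So no, you couldn't. The very same GelMA can be over sixteen times softer bath-printed than cast, even when fully filled, probably because bath particles leave pores as they melt. That can swamp a supplier difference. Cast and print both inks, with about three independent print batches each, and test at matched settings, such as 1% strain and 0.1 rad/s. Then compare suppliers only within a fabrication route.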